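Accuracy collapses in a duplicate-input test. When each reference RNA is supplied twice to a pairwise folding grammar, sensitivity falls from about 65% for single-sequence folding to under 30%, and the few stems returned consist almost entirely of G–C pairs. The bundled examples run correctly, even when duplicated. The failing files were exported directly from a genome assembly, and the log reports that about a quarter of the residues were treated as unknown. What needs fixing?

Your exported files almost certainly contain T where the parser expects U. Treating every T as unknown accounts for a quarter of the residues and removes A–U and G–U pairing, leaving only G–C stems.

Convert the sequences to uppercase and replace T with U in both copies, leaving the headers alone. Rerun one failing RNA and check that the unknown count drops to about zero. Across the set, sensitivity should return to roughly the single-sequence level, though duplicates add no covariation evidence. Positive predictive value may stay lower, probably because grammars trained on diverged homologs read conservation as evidence of pairing. For real predictions, use a diverged partner or fold singly.

If unknowns remain, count the characters in the files to find Ns or other ambiguity codes, and re-export from an unmasked assembly if necessary. Build the conversion into your input script, with a check that stops on unexpected characters.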